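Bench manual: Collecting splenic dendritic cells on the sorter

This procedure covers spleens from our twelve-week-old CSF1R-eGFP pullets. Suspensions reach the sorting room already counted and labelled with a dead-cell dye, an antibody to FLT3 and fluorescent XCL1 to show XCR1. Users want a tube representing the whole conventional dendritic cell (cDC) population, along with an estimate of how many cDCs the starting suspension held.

Some cDCs show little or no eGFP while carrying just as much surface CSF1R as the rest. Expect roughly a fifth, although this is uncertain in older birds.

1. Begin with every live singlet, because requiring green fluorescence would send genuine cDCs to waste.
2. Collect the FLT3-high XCR1-positive cluster, since these markers identify cDCs independently of the transgene.
3. Multiply its fraction of live singlets by the starting viable count to obtain the total.
4. Note its eGFP profile afterwards, against a non-transgenic control, because the unlabelled share may differ between pullets.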